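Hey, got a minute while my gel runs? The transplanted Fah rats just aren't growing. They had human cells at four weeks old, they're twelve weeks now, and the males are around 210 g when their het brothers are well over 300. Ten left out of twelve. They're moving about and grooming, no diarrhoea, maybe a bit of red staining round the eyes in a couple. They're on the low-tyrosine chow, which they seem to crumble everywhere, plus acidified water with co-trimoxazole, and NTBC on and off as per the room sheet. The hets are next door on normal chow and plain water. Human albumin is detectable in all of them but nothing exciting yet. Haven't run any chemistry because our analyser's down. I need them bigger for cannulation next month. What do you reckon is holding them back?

My bet is undernutrition on that chow, with NTBC cycling adding to it. The hets differ in diet, water and treatment, so they exaggerate what you can expect.

1. Low-tyrosine diets often restrict phenylalanine too, which limits growth, and crumbled food may be going uneaten. Check the formulation and offer weighed mash. If the protocol allows, move to standard irradiated chow while on full NTBC, watching for cloudy corneas. Later withdrawals will hit harder on it.
2. Every withdrawal costs growth, and a small graft won't protect them yet. Plot weights against the room sheet, and if the stalls match, shorten the off periods.
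3. Acidified co-trimoxazole water can put them off drinking, cutting both food and NTBC intake. Weigh the bottles, expecting roughly 20 to 25 mL per rat daily, and sweeten it if they're short.

Check their incisors today, since overgrown teeth cause both crumbling and red staining, though that porphyrin often just reflects stress.

With a month to go, I'd put everyone on continuous NTBC, accepting paused selection, and change the chow in half. Ten days of weights should show whether diet matters. Freeze serum first, or send it out for bilirubin, ALT and creatinine. If neither group gains, get the vet to look for liver, kidney or infectious disease. Healthy 210 g rats can usually be cannulated anyway.

When selection resumes, make sure the sheet restores NTBC on fixed dates, since weight can miss liver injury in these rats. Seven days at 0.2 mg/L, then four at 5 mg/L, is a starting point to check against ALT on your chosen chow.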